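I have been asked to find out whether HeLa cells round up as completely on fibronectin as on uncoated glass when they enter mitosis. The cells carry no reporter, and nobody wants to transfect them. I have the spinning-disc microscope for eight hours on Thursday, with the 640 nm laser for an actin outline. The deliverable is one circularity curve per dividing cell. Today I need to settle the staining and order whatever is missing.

If I rushed this, I could blame the coating for ragged outlines that my stain had caused. My reflex would be SiR-actin plus verapamil, but SiR-actin stabilises filaments, and that pairing can set HeLa cells blebbing within an hour. Dropping the verapamil and going low would not rescue me, since six hours at 100 nM can still bring blebs and aggregates. Circularity is 4π × area / perimeter², so extra perimeter should pull my curves down.

What I need to order is SiR-XActin, a separate compound that binds about a hundred times more weakly and labels evenly. I will put 1 µM into the medium, without verapamil, and allow two hours at 37°C. It washes out quickly, so it stays in the dish throughout.

The support for this comes from the developers and is largely qualitative on shape. I will therefore run a ten-hour pilot on both surfaces, comparing circularity and blebbing against solvent-only wells in transmitted light. If 0.5 µM outlines most cells, I will use that.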